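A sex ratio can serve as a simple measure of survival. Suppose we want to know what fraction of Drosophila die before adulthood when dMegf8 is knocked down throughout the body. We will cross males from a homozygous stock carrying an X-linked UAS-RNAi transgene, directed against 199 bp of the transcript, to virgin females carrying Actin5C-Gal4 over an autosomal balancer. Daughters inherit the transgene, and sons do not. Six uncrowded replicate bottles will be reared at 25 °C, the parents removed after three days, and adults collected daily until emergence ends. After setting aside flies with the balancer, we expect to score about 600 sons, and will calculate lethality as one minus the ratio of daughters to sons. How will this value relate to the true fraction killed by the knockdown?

A UAS hairpin is strongly transcribed only where Gal4 is present. Non-balancer offspring all carry the driver and start at about equal sex numbers, so sons show how many daughters to expect. Could the transgenic X kill daughters by itself, through its insertion site or leaky expression? That would require substantial harm from one copy, yet the stock survives with two copies in females and no normal X in males. Any such effect should be slight.

The calculated value will therefore closely approximate the fraction of daughters killed by knockdown. For example, 300 daughters and 600 sons would indicate 50% lethality, with a 95% sampling margin of roughly seven percentage points.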